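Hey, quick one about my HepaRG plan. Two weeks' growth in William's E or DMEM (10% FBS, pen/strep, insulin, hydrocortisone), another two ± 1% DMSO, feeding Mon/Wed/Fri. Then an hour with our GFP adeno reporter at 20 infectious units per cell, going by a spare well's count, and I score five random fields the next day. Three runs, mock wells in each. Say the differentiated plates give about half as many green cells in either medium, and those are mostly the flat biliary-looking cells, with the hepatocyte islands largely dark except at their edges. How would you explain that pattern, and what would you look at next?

DMSO toxicity could lower green counts by removing cells, but it would need to eliminate or disable about half of them. HepaRG cultures routinely tolerate 1% DMSO, the dose is adjusted to cell number, and intact islands with green rims fit poorly with general toxicity. Counting nuclei and scoring percent positive would account for modest losses.

Weaker reporter promoter activity in hepatocytes is another possibility, though it explains less readily why cells at island edges express well. That geometry points to access. Assuming an Ad5 vector, its receptor, the coxsackievirus and adenovirus receptor, lies largely at tight junctions and lateral membranes in polarised cells. Tightly packed hepatocytes would shield it during a one-hour exposure, while edge cells and flat biliary-like cells remain more accessible.

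The likeliest explanation is therefore that differentiation restricts entry into the islands in either medium, so the twofold overall drop understates the reduction in hepatocytes. Next, stain for the receptor alongside ZO-1 and albumin or CYP3A4, scoring island centres, edges and biliary-like cells separately. Then briefly loosen junctions with EGTA before adding the reporter. Green centres would support receptor masking. If they stay dark despite opened junctions, receptor abundance and vector DNA within the islands would distinguish poor entry from poor expression.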